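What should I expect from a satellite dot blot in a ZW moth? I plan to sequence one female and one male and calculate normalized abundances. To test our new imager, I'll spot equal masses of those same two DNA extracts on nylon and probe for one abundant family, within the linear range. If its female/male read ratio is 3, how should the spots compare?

A ratio from two individuals merges contributions from every location, so it cannot say which location is responsible. That causes trouble when choosing FISH probes for Z and W. A large female excess may be an autosomal polymorphism, while a useful family may score near 1 because autosomal copies dilute it or because only its position differs.

For that ambiguity to hurt, though, your prediction would have to concern a chromosome or some other moth. You are measuring total abundance again in the very same extracts. The extra copies may well be autosomal, but they will bind probe on the membrane wherever they came from.

Expect the female spot to be roughly three times as intense after background subtraction, within the ordinary error of the two methods. Run the blot as planned.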